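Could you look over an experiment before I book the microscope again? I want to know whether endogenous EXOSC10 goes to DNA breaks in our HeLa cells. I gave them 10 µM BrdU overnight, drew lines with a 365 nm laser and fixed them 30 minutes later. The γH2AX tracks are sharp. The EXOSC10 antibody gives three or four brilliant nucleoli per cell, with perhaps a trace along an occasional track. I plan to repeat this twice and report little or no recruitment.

Hold off on that conclusion. Nucleoli dominate your images and probably leave little EXOSC10 free to reach breaks, so real stripes can look negative. Repeat with 40 nM actinomycin D, added one hour before irradiation and kept in the imaging medium. This preferentially inhibits RNA polymerase I and releases EXOSC10 into the nucleoplasm. Keep the dose low, because inhibiting polymerase II impairs recruitment. In unirradiated, treated cells, confirm the redistribution and check background γH2AX. Then score the percentage of γH2AX tracks containing EXOSC10, with an irradiated, drug-free dish alongside.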